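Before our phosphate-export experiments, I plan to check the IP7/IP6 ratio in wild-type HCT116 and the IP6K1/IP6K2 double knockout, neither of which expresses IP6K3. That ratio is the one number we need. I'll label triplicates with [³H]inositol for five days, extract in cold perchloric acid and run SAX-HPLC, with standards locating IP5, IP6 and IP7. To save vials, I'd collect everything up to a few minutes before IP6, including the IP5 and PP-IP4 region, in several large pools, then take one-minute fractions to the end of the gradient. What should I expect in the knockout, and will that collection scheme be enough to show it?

With IP6K1 and IP6K2 gone and no IP6K3, the cells lose their route to 5-IP7, which makes up most of the cellular IP7. Wild type should show a small, distinct peak, on the order of a few percent of IP6, while the knockout should fall to around background and keep a large IP6 peak. A trace could remain because PPIP5Ks can make 1-IP7 from IP6, so a residual signal would not by itself mean an incomplete knockout.

The way pooling could spoil an otherwise good run is by swallowing something you need for the ratio. IP5 and PP-IP4 elute before IP6, and although PP-IP4 may well change in the knockout, neither enters your calculation. Losing the front of IP6 into the last pool would matter, but you are locating it with a standard and starting fine collection a few minutes early. From there, one-minute fractions cover both peaks, the valley between them and the baseline afterwards, which is what you need to distinguish a little IP7 from the tail of IP6.

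IP7 could also look absent for reasons unrelated to genotype. Acid can hydrolyse pyrophosphates, but cold extraction limits that, and serious loss would show up as a missing wild-type peak too. Slow labelling of the higher phosphates is reasonably covered by five days, and differences in cell number or inositol uptake largely cancel when you divide by IP6 from the same run. If knockout counts are indistinguishable from baseline, the result is simply an upper limit on the ratio, which still demonstrates depletion against a clear wild-type peak in triplicate.

Finer collection early in the gradient would tell you about other inositol phosphates without improving the number you want. Expect IP7/IP6 to drop sharply, probably to near your detection limit, and go ahead with the pooled scheme as you have described it.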